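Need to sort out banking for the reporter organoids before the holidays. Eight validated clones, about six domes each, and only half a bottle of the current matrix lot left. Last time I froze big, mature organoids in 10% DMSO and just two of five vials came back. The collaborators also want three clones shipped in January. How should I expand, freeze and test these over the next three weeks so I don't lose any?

Freeze them small and actively growing, in two separate batches, and keep every clone in culture until a test vial has recovered. Size was probably the problem last time, since cryoprotectant penetrates big organoids poorly. I'm assuming these are epithelial organoids that you passage as fragments about weekly.

This week, split four domes per clone 1:3 and keep two as insurance. Two to four days later, while they're still small, freeze six of the new domes as three vials. In week two, split the remainder to about twelve domes and freeze another three or four vials, with two extra for each of the collaborators' clones. Allowing for test thaws, that's roughly 30 domes per clone, or about 7 mL of matrix at 30 µL each. Check your volume now. If it's short, dilute to about 70% with cold medium, reserve the old lot for the first batch and test thaws, and try a new lot on spare domes.

To freeze, wash off the matrix in cold medium, break up anything much over 100 µm, and resuspend two domes' worth in 0.5 to 1 mL of cold CryoStor CS10. Your 10% DMSO mix should also work with small fragments. Cool at 1 °C per minute to -80 °C and move them to liquid nitrogen the next day. Handle one clone at a time to avoid swaps.

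Thaw one first-batch vial per clone in week two, after a few days in nitrogen. Warm it quickly, wash, and plate densely with 10 µM Y-27632 for the first three days. Look for regrowth within a week, confirm the reporter, and test for mycoplasma. That leaves week three to check the second batch and refreeze any failures.

Store the batches in separate tanks if you can. In January, ship two vials per clone on a Monday, in a dry shipper or on plenty of dry ice, with your thawing protocol. Start the transfer agreement now, as it's often the slowest part.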